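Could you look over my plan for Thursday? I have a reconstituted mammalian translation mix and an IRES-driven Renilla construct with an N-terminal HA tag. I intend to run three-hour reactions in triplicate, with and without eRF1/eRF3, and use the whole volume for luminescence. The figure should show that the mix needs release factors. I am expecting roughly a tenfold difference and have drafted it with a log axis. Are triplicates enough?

Save half of each reaction for an HA blot, because that will probably be your figure. Both bars could be close to full height. Without release factors, a mismatched tRNA seems eventually to decode the stop, leaving elongated but active Renilla. Reports vary between labs, so treat Thursday as your check.

Count codons to the next in-frame stop and to the RNA's end, multiply by 0.11 kDa, and pick a gel that separates those additions. Add a reaction lacking eEF1A to define zero synthesis. Look for higher bands throughout the minus-factor lane, even if some normal product remains. Digest a portion with RNase A: persistence points to a longer chain, and disappearance to peptidyl-tRNA. Detecting the latter calls for a neutral-pH gel and a stalling control.

Make the axis linear. For 80% power at 5% significance, you need about 16 × (SD / difference)² independent reactions per condition, so a gap of one SD takes sixteen.

If the signal stays high, blot your cell-derived stocks for both factors before repurifying anything. Then verify any shift with another protein.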